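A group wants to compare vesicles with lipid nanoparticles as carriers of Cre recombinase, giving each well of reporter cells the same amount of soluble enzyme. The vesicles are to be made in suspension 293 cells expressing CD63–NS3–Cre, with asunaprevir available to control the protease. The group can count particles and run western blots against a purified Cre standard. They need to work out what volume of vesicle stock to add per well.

The volume depends on free Cre per vesicle, so begin with how that arises. Take a simplified model in which fusion cleaves at rate k, needs time s to be sorted, and can keep cleaving for time t afterward.

1. The share reaching a vesicle intact is exp(−ks). Cre released earlier has no anchor and loads negligibly.
2. Of that share, 1 − exp(−kt) is released inside.
3. Free cargo is therefore proportional to exp(−ks) × [1 − exp(−kt)].
4. Asunaprevir pushes k toward zero, so the second factor vanishes. Washing and warming would help only if cleavage resumed, but isolated vesicles release no appreciable extra cargo over 72 hours at 22 or 37°C. The cause is unknown, and drug-free preparations stall too. Thus t ends at isolation.
5. Without drug, k appears small enough to preserve the first factor, yet large enough to make the second useful. Production should therefore be uninhibited.

Accordingly, culture the transfected cells drug-free in serum-free medium at 37°C for 48 hours. Include two small controls, one with 3 µM asunaprevir to locate the fusion and one with unanchored Cre to measure passive loading. Isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash. Use the vesicles fresh or store them at −80°C.

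Blot a known particle number, N, beside the standard. Convert the free band to an amount F, and the fusion band, roughly 60 kDa higher, to an amount U. The cleaved fraction is F/(F + U), but dosing requires F/N. Confirm that free Cre resists proteinase K unless detergent is added. For a target amount D and particle concentration C, the volume is D/[C × (F/N)].

The evidence is qualitative and confined to one cargo and cell line, so measure every lot. Equal input also does not ensure equal delivery, which may require an endosomal escape enhancer and needs separate testing.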